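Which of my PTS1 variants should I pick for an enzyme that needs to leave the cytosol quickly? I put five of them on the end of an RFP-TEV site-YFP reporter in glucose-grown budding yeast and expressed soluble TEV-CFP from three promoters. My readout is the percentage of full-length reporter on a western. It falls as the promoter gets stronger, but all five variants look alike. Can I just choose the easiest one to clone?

Not yet, because that blot could conceal a tenfold difference. Peroxisomes take in folded proteins with their partners, so TEV probably enters on your reporter and keeps cutting. That entry is inferred rather than proven, but you can test your readout by looking for bright RFP puncta in strains whose reporter is mostly cleaved. Better quenching cannot undo cuts made in living cells.

RFP released in the cytosol stays out, whereas RFP released after import stays in, so measure its location. Take unsaturated confocal images of live cells at fixed settings, and outline peroxisomes using YFP. Subtract background, then divide mean peroxisomal RFP by mean cytosolic RFP to get B.

The imported fraction is approximately f = Bv/(Bv + 1 − v), where v, the peroxisomal share of cell volume, is about 0.0085. That weighting matters, since even B = 10 means only 8% imported.

Check that RFP is punctate without protease and diffuse without a tag. Then choose the highest f at one matched CFP level that leaves RFP measurable in both compartments.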